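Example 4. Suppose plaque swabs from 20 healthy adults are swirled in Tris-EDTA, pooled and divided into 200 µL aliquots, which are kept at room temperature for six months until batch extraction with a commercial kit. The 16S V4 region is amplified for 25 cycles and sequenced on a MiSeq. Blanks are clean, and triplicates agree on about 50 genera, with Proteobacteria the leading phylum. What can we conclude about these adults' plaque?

The obvious reading is that these adults carry a plaque community of about 50 genera dominated by Proteobacteria. Clean blanks argue against reagent contamination, and matching triplicates show that the measurement is repeatable.

What could undo this is the six months at room temperature. Tris-EDTA protects purified DNA by binding the metal ions that nucleases need, but it does not fix cells or reliably stop growth in a suspension of plaque. Oxygen-sensitive organisms die and release nutrients, their DNA can degrade, and hardy survivors can multiply. Those survivors are often Proteobacteria. Just seven doublings give a roughly hundredfold increase, and there were months available for them.

The result itself adds to the concern. Healthy plaque does contain Proteobacteria such as Neisseria and Haemophilus, sometimes abundantly, but Firmicutes, Actinobacteria, Bacteroidetes and Fusobacteria usually make up most of it. Neither check would expose a storage shift, because the blanks contain no plaque to change and the triplicates all shared the same pool and storage. Abundant Pseudomonas or similar organisms would point strongly to overgrowth, although their absence would not establish good preservation.

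The profile therefore describes the stored aliquots. Recognisably oral genera were probably present in at least one donor, but neither Proteobacteria dominance nor the genus count can be taken as a description of the original plaque. That requires new samples, extracted promptly or frozen at −80 °C.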